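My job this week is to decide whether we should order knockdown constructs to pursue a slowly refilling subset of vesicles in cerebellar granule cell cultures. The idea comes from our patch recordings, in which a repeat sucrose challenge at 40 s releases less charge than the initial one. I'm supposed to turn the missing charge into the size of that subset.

Before assigning that charge to vesicles, I have to account for the electrode. One sucrose challenge can leave access resistance around double by the next, cutting the driving force and mimicking incomplete refilling. That estimate rests on little evidence, so I'll test it here by placing a 5 mV step just before each challenge and dividing the voltage by the transient's peak current.

Our existing ratios remain useful for comparisons between groups with matching amplitudes and resistance shifts. They can't tell me how many vesicles stayed unreplaced, so the order should wait.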